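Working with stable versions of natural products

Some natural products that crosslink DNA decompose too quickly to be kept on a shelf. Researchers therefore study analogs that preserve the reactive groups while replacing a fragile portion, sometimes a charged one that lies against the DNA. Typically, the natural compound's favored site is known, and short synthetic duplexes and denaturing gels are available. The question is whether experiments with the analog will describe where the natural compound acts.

Most people would first test the favored site, expecting it to stay ahead even if selectivity weakens. Yet the analog may barely react there. One recognition group can both support native binding and exclude competing sites, so removing it can push the ranking past equality into reversal. Ask what the group contributed at favored and rejected sites separately.

Then expose matched, single-site duplexes to both compounds. Vary central, reacting and flanking pairs, one and two at a time. Using exposures that do not saturate each compound's best substrate, calculate the crosslinked share of the total crosslinked and uncrosslinked signal. Compare rankings rather than absolute yields. Map labile purine adducts with heat, piperidine and fragment analysis, and confirm the intact adduct's mass, which leaves isomers unresolved. A faithful surrogate reproduces the rankings, the reacting bases and the rejections.

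Reversal is not a general rule. Its evidence is slight, and reaction conditions may contribute, so keep those alike. There is little reason to expect it when the replaced group makes no DNA contact.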